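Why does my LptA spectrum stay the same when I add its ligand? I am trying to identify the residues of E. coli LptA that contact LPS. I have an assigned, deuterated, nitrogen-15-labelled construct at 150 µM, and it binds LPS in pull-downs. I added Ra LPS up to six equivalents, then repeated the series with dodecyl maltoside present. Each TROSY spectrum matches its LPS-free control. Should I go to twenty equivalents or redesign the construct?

Keep the construct and switch to smooth LPS.

Ra is a rough chemotype. It has the lipid A that LptA recognises, but it lacks the long hydrophilic O-antigen that helps LPS disperse in water. Your fast-exchange shifts follow Δδmax × [L]/(Kd + [L]), with [L] being the free ligand the protein can reach. That can stay tiny as the equivalents climb, and rough LPS can give a false negative even in detergent.

1. Get smooth LPS with lipid A, core and O-antigen, purified of protein, nucleic acid and capsular polysaccharide. Measure it in mg/mL, since the chains vary in length.
2. Match the stock and protein buffers and leave out detergent. A suitable choice is 50 mM phosphate, pH 8, with 150 mM NaCl, at a fixed temperature between 25 and 45 °C. Keep using TROSY, and add methyl labels if you can.
3. Record a reference and add 0.1 mg/mL. At every point, divide peak intensities by the reference values before going on. Other proteins can lose signals over entire domains at 0.2–0.5 mg/mL, probably on slowly tumbling micelles. That identifies only a binding domain, and lowering the dose may not recover shifts.
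4. If the signals survive, work up to about 0.8 mg/mL, where you can expect small, mappable shifts. Extend towards 2 mg/mL if they are weak. Do not wait for saturation or fit a Kd.
5. Compute √(ΔδH² + (0.14ΔδN)²) and flag values above twice the standard deviation, which may mean a cutoff of just 0.02 ppm. Record disappearing peaks separately.
6. Look for clustered amides and methyls on the full oligomer, since a site can span subunits. This gives a region rather than a pose.

The evidence is narrow: the dispersal advantage is unquantified, and commercial smooth serotypes are untested with these proteins. For an independent check, add unlabelled LptA to carbon-13-labelled LPS. A new upfield acyl methyl signal with unchanged O-antigen signals supports binding through lipid A.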